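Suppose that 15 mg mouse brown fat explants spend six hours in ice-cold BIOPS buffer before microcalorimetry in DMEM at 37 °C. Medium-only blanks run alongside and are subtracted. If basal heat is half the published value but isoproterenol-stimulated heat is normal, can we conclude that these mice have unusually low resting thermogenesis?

Instrument offset is the obvious worry, but the blanks correct for it. What remains is that stored material is being read as fresh. Cold can preserve a sample's bulk while depleting its more delicate activities. In crude yeast membranes, frozen storage weakens the proton pump, while other enzymes continue to supply a signal.

Brown fat shows a similar pattern, of unknown mechanism. Ice can halve basal heat, even in preservation buffer and after rewarming, yet spare the stimulated output. Ordinary mice could therefore give exactly this result, and the conclusion does not follow.

Repeat with explants placed straight into high-glucose DMEM containing stabilized glutamine, HEPES and 1% bovine serum albumin at 37 °C. They can wait up to six hours without detectable loss, though the evidence is sparse. Validate the hold by comparing basal heat per gram with freshly dissected tissue, since the agonist response cannot do that job.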